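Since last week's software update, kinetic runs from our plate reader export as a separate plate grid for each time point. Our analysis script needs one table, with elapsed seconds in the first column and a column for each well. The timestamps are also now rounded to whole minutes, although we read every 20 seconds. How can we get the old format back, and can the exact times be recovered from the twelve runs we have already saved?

The update has probably reset the export template, and the exact times are likely still in the original run files, since rounding usually happens on export. Menu names depend on your software, but I would proceed as follows.

1. Back up the twelve native run files and work on copies, since resaving may prevent an older version from opening them.
2. Open one and look in the export or report settings for a table, list or column layout in place of plate or matrix. Choose time points as rows and wells as columns. Check for a legacy export option or an old template you can import.
3. Set the time field to elapsed seconds, or hh:mm:ss, and export as CSV. Inspect it in a text editor, because Excel can hide seconds. Check your existing exports this way too.
4. If the times now advance by about 20 seconds, re-export all twelve and save the template as the default. If they don't, try an XML or raw data export, or ask the vendor to extract them.

If only rounded times survive, reconstruct them from the grid order as 0, 20, 40 seconds and so on. These are nominal times, but they are fine for rates provided the reader kept to schedule. Check that there are three grids per minute throughout and that the final time matches the last timestamp to within a minute. A reader can overrun the requested interval when a plate takes too long to read, in which case estimate the interval from the total duration divided by one less than the number of reads.

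If the old layout has gone, add a short conversion step that flattens each grid into one row, labelled by well. Keep the file order and don't merge on the rounded timestamps, which would collapse separate reads. Validate it by re-exporting a run from before the update and comparing the converted table with its original export.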